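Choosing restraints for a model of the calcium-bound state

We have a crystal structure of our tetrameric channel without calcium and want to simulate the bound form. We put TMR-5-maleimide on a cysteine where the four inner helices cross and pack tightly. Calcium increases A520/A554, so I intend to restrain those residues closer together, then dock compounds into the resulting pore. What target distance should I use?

Best answer: What stands out is a dye with almost no linker at a tightly packed crossing. There, dyes may be too constrained to form the stacked pairs absorbing at 520 nm until the helices loosen. Your restraint could squeeze a pore that really widens, spoiling all the docking. This reversal is not established as general, so test your site.

Determine the direction through homo-FRET, the transfer between like dyes that reduces anisotropy. Titrate calcium into channels carrying about 0.1 and about 0.5 dye per subunit. Compute r = (IVV − G·IVH)/(IVV + 2G·IVH), using G = IHV/IHH. Require a nearly unchanged r at low labeling and a constant mean lifetime throughout, or altered mobility and quenching could masquerade as movement. With those conditions met, rising r at high labeling favors a wider crossing, and falling r favors a narrower one. Check that its midpoint agrees with channel activation.

Use that direction to select among models. A numerical distance would require modeling both dimers and mixed labeling. Keep the absorbance ratio only as an empirical indicator of state.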